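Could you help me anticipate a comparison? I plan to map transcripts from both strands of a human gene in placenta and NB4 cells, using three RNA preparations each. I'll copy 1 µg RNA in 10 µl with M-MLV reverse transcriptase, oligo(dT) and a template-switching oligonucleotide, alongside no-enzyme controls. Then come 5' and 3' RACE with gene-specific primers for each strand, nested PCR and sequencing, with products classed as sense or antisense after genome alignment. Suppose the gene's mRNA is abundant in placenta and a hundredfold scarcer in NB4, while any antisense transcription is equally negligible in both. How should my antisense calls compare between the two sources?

With negligible real antisense RNA, the comparison depends on whether sense RNA can produce antisense-looking products. It can, because M-MLV reverse transcriptase also copies DNA. First-strand cDNA can fold back and prime itself, or be primed by RNA fragments, oligo(dT) or the template-switching oligonucleotide. Some resulting second strands will carry adapter sequence in the orientation expected of antisense cDNA.

Such events are uncommon per molecule, but an abundant mRNA supplies many templates, and nested PCR can recover just a few copies. Placenta offers roughly a hundred times more starting material for this artefact than NB4, although PCR saturation means that band intensities will not preserve that ratio.

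Your safeguards will not expose it. The no-enzyme controls will be clean because the artefact needs the enzyme, all three preparations can reproduce it, and the sequences will align to the right locus. A useful clue is an apparent antisense product that shares the mRNA's exact splice junctions, which read CT–AC instead of GT–AG on the supposed transcribed strand. Adding actinomycin D suppresses DNA-templated synthesis, though you should check that template switching still works. Confirm candidates without reverse transcription, for example by strand-specific RNase protection.

Expect more frequent and more reproducible antisense calls in placenta, and few or sporadic ones in NB4. This will resemble tissue-specific antisense transcription, but it will be an artefact tracking the abundance of the sense mRNA.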